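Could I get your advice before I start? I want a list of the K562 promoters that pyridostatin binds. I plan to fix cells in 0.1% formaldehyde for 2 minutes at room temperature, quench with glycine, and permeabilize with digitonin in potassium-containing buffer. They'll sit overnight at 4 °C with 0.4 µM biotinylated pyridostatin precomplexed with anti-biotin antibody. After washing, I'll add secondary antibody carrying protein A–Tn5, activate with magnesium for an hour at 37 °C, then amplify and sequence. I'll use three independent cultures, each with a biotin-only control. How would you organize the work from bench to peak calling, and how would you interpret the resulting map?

We are borrowing from CUT&Tag, which relies on a target staying intact and a probe staying attached through washes. Our target is folded DNA, but potassium supports quadruplexes, and cold incubation with a tight, antibody-linked ligand favours retention.

Could fixation create or hide sites? It would need to modify many guanines or extensively rearrange chromatin. Two minutes at 0.1% gives sparse crosslinking, so we expect little distortion. Tn5 also favours open promoters, but our biotin-only control measures that background, and stringent washes reduce it.

At the bench, we process each culture beside its control, keep potassium throughout, and use roughly 300 mM salt for Tn5 binding, washing and tagmentation. We amplify minimally, sequence paired ends, align, remove mitochondrial and blacklisted reads, and call peaks against the matched controls with MACS2 or SEACR. We keep peaks found in at least two cultures and intersect them with windows of about 1 kb around transcription starts.

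We should get a usable list, rich in open, G-rich promoters with quadruplex motifs. We read it as sites bound by the probe in permeabilized K562 cells, without equating peak height with affinity or live-cell occupancy. Competition with free pyridostatin would add support, and the plan can go ahead.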